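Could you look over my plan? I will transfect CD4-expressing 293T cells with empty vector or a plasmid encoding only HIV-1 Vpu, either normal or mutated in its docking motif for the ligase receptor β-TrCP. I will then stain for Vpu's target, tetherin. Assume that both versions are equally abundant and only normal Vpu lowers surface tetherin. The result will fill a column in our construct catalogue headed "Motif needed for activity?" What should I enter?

Trouble arises when a motif mutant is used to claim that the ligase itself is required. Labs disagree on that for tetherin, and anyone making the claim should check their cells by deleting both β-TrCP genes and adding the receptor back, with the mutant alongside.

Your column asks only about the motif. A well-expressed mutant answers that, whichever partner binds there, and equal abundance rules out a simple shortage of protein. Run your three transfections, divide each tetherin signal by the empty-vector value and, given the outcome you describe, enter "yes."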